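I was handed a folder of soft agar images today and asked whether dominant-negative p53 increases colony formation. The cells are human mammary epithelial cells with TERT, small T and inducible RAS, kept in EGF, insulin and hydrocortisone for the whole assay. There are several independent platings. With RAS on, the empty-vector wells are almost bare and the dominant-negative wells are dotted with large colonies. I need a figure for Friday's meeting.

The obvious move is to count colonies and compare the lines as they stand. I would hesitate if the vector wells were crowded, since constant supplements can let p53-intact cells grow and hide a difference. Then I would repeat the assay with RAS on and those three supplements absent until day 3. But my vector wells are nearly empty, so complete medium already separates the lines. I will apply one size cutoff, divide counts by cells seeded, and compare across independent platings. No new plates are needed.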